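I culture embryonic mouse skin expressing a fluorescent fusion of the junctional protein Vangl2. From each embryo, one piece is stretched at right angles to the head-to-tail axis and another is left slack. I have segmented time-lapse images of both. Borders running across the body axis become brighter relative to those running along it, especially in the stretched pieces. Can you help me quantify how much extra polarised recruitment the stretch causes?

A quick reading of that ratio would credit the stretch with recruiting protein that may have been there all along. Pulling turns borders towards the pull, carrying bright, oblique ones into your transverse class. The effect can be large: a cell tilted by 30° shows only half its polarity on an axis-projected score, so straightening it doubles the reading.

Begin by matching developmental stage, reporter dosage and microscope settings. Put paired pieces on a common clock, and check it against an event that stretching leaves alone. Chart cell elongation and the orientations of cells and borders to see when the pieces differ geometrically.

Next comes the essential calculation. Taking θ as each border's angle from the head-to-tail axis, regress mean border intensity on angle, one cell and one frame at a time, using I(θ) = m + a·cos2θ + b·sin2θ. Convert every fit to an amplitude, A = √(a² + b²), which rotation alone cannot change. Average these amplitudes within each piece. Averaging the coefficients instead would penalise whichever piece is less orderly.

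Your recruitment estimates are the stretched-minus-slack differences in A and dA/dt, with confidence intervals across embryos. Compare mean border density too. Since noise gives even unpolarised cells a positive A, refit after permuting each cell's border intensities to establish a baseline for both treatments.

Then treat direction as its own result. Obtain δ = ½·atan2(−b, −a), the enriched borders' departure from transverse, and plot |δ| and A·cos2δ. If stretching shrinks |δ| and lifts A·cos2δ while A stays comparable, it has aligned existing polarity.

Findings on force-driven recruitment vary, and skin may respond in its own way. Test it by plotting intensity change against lengthening rate for borders along the pull. True enrichment should outpace the slack controls, whereas matching density suggests that cells are just making up for dilution.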